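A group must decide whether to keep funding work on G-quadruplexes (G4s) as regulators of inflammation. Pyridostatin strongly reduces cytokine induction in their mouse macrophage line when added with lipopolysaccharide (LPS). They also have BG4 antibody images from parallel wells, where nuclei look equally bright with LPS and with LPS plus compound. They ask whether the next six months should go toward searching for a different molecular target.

A BG4 image arises from antibody binding to the G4s that are folded and accessible at fixation. It records the endpoint of a treatment and can miss earlier events.

Call the mean nuclear intensity V for vehicle, P for pyridostatin, L for LPS and C for the combination. Stabilization adds an amount d, so P = V + d. LPS alone leaves staining roughly unchanged, so L ≈ V. If a fraction f of the added signal remains with LPS present, then C ≈ V + fd. It follows that:

C/L ≈ 1 + fd/V, whereas P/V = 1 + d/V.

When LPS arrives first or simultaneously, f can approach zero, even though co-treatment still suppresses cytokines. The group's ratio then sits near one however large d is. Their decision requires P/V, which they can obtain as follows.

1. Confirm that the dose preserves viability with LPS present, since the combination is more toxic than the ligand alone.
2. Treat unstimulated cells with vehicle or pyridostatin, matching the cytokine assay's line, dose and duration. This is the essential step. Check for DNA damage if exposure exceeds four hours.
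3. Measure BG4 intensity per nucleus and calculate P/V separately in three independent experiments.
4. Include LPS and combination wells if possible. Evidence for the signal loss is confined to one line, ligand and stimulus, and its cause is unsettled.
5. If later work requires elevated G4 signal during stimulation, give pyridostatin four hours ahead of LPS, match it with vehicle pretreatment, and remeasure cytokines on that schedule.

If P/V consistently exceeds one, the compound stabilizes G4s in these cells, and the flat images are no reason to abandon the project. Whether G4s cause the cytokine change still needs its own test.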